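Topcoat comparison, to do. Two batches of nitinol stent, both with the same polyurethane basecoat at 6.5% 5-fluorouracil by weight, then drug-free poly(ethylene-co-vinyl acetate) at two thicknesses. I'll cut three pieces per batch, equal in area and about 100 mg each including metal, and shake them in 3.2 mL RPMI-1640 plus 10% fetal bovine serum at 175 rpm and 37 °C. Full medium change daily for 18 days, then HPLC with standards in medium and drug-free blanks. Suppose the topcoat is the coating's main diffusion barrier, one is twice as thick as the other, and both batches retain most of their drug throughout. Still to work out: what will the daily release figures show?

Could 3.2 mL saturate and cap release? Even if a whole 100 mg piece were basecoat, it would hold only 6.5 mg of drug, giving about 2 mg/mL against a solubility of roughly 12 mg/mL. Most of that mass is metal, most drug stays inside, and the medium is replaced daily, so actual concentrations will be far lower. Solubility won't limit release.

With equal areas and the same barely depleted reservoir, flux should vary inversely with topcoat thickness. After any initial burst or lag, both batches should show fairly steady daily release through day 18, with the thinner topcoat releasing about twice as much per day as the thicker.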